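**Study guide: what never reaches the detector**

A weak mass spectrometry signal might suggest that urine contains little of a compound. Yet the cleanup cartridge can lose certain acidic or phenolic compounds almost entirely while delivering the rest, possibly because it grips them too tightly for the solvent used.

Likewise, a gel dome with few organoids might suggest a failed adrenal tumour culture, when cells have crawled out and built these small tissues beyond the photographed area. Each procedure samples unevenly because recovery depends on a trait of the target.

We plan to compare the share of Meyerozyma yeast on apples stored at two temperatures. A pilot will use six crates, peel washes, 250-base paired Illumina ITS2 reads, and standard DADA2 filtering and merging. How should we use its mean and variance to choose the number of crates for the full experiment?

The pilot also measures only survivors of a selective step, and replication repeats such a bias faithfully.

| Case | Selection | What is missed |
|---|---|---|
| Urine | Cartridge cleanup | Certain acids and phenols |
| Culture | Imaging the dome | Organoids outside |
| Apples | Filtering and merging | Taxa with poor read tails |

In ant garden sequencing, Meyerozyma forward reads can fail at about base 200. If apple strains behave similarly, both pilot estimates will be distorted, and the yeast may seem too scarce to study.

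Mid-read quality collapse can remove an abundant genus, which trimming before filtering restores, so test this before counting crates. Process the primer-free pilot reads twice, once adding paired-end Trimmomatic with SLIDINGWINDOW:5:20 ahead of DADA2, with truncLen=0. Compare merged counts by genus, including a mock community containing Meyerozyma. If trimming recovers the yeast, calculate replication from the trimmed results and keep that workflow throughout.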